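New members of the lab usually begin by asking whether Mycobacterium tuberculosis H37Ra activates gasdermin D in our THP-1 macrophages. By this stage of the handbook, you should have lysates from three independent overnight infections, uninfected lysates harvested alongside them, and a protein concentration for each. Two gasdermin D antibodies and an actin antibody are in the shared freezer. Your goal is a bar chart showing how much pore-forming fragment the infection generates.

Most people first box whatever appears beside the 30 kDa marker and confirm it with the other antibody. However, these infections can give two closely spaced bands that both antibodies detect, and only the upper matches the pore-forming fragment. A shared box inflates the signal by 1 + lower/upper intensity, so equal bands double it.

1. Make a standard from differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. It contains the canonical fragment, whose position a ladder cannot give precisely enough.

2. Put the standard on every gel, beside infected and uninfected samples. Use 12% Bis-Tris, 20 µg per lane, an extended run and a brief exposure, because bands 1–2 kDa apart merge easily.

3. Select the band that lines up with the standard. A lone band could be either fragment or both, so mix standard into the sample when in doubt. Without a standard, write only "an approximately 30 kDa GSDMD fragment."

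4. Normalize the selected band to actin and divide by the corresponding uninfected value. If that value is at background, plot band/actin, since dividing by noise is meaningless. Log the other band separately as unassigned, because its activity is unknown.

5. Run M. smegmatis infections before making any claim about virulence, as this nonpathogenic species can give both bands.

6. Assess death separately by LDH release or dye uptake after gasdermin D knockout or inhibition, because cleavage can accompany death without causing it. Verify equal bacterial uptake and confirm that the inhibitor still prevents LPS plus nigericin killing after an overnight incubation.

Support for the doublet is limited to one cell line, so repeat these checks whenever you change cells or stimuli. A single, well-resolved band that aligns with the standard needs only routine densitometry.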